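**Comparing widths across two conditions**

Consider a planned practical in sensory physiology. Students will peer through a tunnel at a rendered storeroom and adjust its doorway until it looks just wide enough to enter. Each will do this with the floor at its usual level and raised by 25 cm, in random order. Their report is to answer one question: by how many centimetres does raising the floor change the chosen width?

Most people would begin by subtracting each student's usual-floor mean from their raised-floor mean, and that is correct here. Extra care is needed when widths from such displays are divided by eye height, because perceived eye level can stray from the vanishing point and shifts upward with the floor. This practical asks only for a change in centimetres, so no eye-height value enters the answer. Calculate the paired differences and report their mean with a confidence interval.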